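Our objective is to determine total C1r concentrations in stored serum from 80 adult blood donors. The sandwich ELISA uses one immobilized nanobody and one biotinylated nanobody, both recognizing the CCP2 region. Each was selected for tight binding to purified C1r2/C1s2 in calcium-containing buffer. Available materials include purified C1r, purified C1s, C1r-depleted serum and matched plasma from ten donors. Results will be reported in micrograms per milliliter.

All sera and C1r standards will be diluted in PBS containing 5 mM EDTA, 0.05% Tween-20 and 0.5% BSA, with no calcium added. Chelation is intended to dismantle C1, which holds nearly all serum C1r and probably covers the CCP2 epitopes. Ordinary diluent can leave serum undetectable even at 1:100, and selection against tetramer offers no assurance because C1q was absent.

Sera will be titrated from 1:100, captured for two hours at 37 °C, washed and probed with the biotinylated nanobody. Interpolated concentrations will be multiplied by their dilution factors.

Because support for this treatment is narrow and full recovery is unproven, reporting will depend on validation. Serum and purified C1r will each be assayed with and without EDTA, and a gain restricted to serum will be taken as unmasking. We will require a plateau with additional EDTA, agreement across dilutions, similar values in matched EDTA plasma, and near-blank readings for C1s and depleted serum. Spike recovery alone will not qualify the assay.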